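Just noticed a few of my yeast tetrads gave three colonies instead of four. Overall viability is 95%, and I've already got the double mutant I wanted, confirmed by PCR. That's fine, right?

Yes, that's fine. At 95% spore viability you'd expect about one tetrad in six to give three colonies by chance. Streak your confirmed double mutant for single colonies, freeze a glycerol stock and carry on.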